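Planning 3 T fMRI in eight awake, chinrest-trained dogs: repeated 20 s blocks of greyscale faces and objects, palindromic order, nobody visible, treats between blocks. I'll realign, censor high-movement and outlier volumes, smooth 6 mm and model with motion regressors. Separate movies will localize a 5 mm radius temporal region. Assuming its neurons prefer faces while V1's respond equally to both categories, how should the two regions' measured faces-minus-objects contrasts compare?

Your 20 s blocks are long compared with the canine haemodynamic response, which peaks within roughly 3 to 6 s, so a neuronal preference has time to appear in BOLD. As rough estimates, visual responses might be 0.5 to 1% and the category difference a few tenths of a percent, well below any vascular ceiling.

Dogs could move more during faces, and even submillimetre movement can produce signals that large near tissue edges. To mimic your result, though, the movement would have to follow category consistently across dogs, survive censoring and regression, and raise the signal specifically in an independently localized temporal patch. With chinrest training and nobody visible, that is unlikely. Comparing displacement and censored volumes between categories would check it.

Treats bring larger movements, along with swallowing and reward responses that take roughly 10 to 15 s to settle and may spill into the next block. However, they accompany both categories, and the palindromic order balances approximately linear changes such as satiation or scanner drift. Provided that feeding and resettling are similar for both, this should mainly cost you usable volumes and precision.

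Smoothing will also dilute the effect. Your region is 10 mm across, or about 0.5 ml, against a 6 mm kernel, so it will mix with neighbouring tissue and might lose roughly a third to a half of its contrast, more if the true patch is smaller. That shrinks the difference without reversing it. V1 lies roughly a couple of centimetres away, too far for appreciable mixing between the two.

You should expect a positive faces-minus-objects contrast in the temporal region, perhaps 0.1 to 0.3%, and a contrast near zero in V1, which should respond well to both categories. Test the difference between the two contrasts directly within dogs, bearing in mind that individual estimates will be noisy.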